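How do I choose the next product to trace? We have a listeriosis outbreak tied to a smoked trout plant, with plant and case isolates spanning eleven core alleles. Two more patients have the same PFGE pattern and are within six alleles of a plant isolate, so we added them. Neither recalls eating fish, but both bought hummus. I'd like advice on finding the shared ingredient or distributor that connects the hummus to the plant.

Establish that both patients belong to the plant's clade before searching for a connection. Independent producers can harbor the same lineage, and with your outbreak spanning eleven alleles, an unrelated isolate could well sit six away. You could be tracing a supply link that doesn't exist.

Take summary calls, which combine assembly-based and assembly-free results, or use assembly-based calls alone. Include many plant isolates, unrelated PFGE matches and an outgroup for rooting. Ignore missing loci pairwise and run neighbor joining. Avoid UPGMA here, since its equal-rate assumption can pull a close stranger in ahead of a divergent real case. See whether the two patients fall within the clade holding the plant isolates and trout-linked cases.

Neighbor joining has had little testing on such close calls, so make sure the known unrelated isolates land outside, and confirm with whole-genome MLST or SNPs either way.

If the patients are inside, revisit their exposures and pursue shared suppliers or cross-contamination. If they are outside, investigate them separately, with hummus as a possible independent source.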